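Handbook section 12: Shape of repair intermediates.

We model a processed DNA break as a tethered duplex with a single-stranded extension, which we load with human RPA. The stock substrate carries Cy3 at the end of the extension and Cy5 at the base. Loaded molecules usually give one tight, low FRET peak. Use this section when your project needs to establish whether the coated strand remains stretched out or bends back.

The stock substrate cannot settle this, because the end may touch down far from Cy5.

1. Keep Cy3 fixed, and test Cy5 at the junction and about four and eight base pairs into the duplex under identical conditions. This matters most, since a small move changes which helical face you watch.
2. Record each substrate bare and loaded, because baselines shift with placement.
3. Read hundreds of traces at 100 ms per frame or faster, because histograms bury brief spikes.
4. Report the fraction that fluctuate, and compare their FRET distributions. Take kinetics from the widest reproducible range, which need not come from the deepest label.
5. Test washout, protein concentration and competitor DNA, because RPA leaving or exchanging can mimic looping. Spikes above folded bare DNA argue against refolding, and labeled RPA can confirm occupancy.

This approach rests on one telomeric system in vitro, so find the best position by testing. Treat distances as approximate. If you ran only the stock substrate, state that looping toward other sites remains possible.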